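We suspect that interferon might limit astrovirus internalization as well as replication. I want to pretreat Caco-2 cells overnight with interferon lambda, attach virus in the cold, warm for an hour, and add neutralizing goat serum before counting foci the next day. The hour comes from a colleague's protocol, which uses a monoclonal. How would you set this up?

Time your own serum first, because changing antibody can double an astrovirus's half-escape time in Caco-2 cells. Using vehicle-treated cells, measure foci with serum divided by foci without after 0, 30, 60, 120, 180 and 240 minutes of warming. Once zero is nearly blank, interpolate half-escape between warmed points, sampling earlier or later as needed. Keep serum-free partners for interferon wells too, since interferon inhibits replication, and verify any fold change with an antibody-free entry assay. Run the comparison at your measured escape time, with one unchanging serum step.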